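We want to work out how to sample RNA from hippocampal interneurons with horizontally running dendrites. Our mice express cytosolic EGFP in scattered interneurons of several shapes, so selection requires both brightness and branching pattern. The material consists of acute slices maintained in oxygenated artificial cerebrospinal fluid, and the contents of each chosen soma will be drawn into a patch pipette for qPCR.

Select healthy cells by their existing EGFP outline, then aspirate as usual. This follows from how the image arises. Soluble EGFP diffuses throughout the cytoplasm, and an intact membrane confines it, so fluorescence traces the dendrites. Freezing and thawing break that barrier, which explains why air-dried, unfixed cryosections lose the outline and need a transmembrane fusion such as ChR2-YFP for capture by shape. These slices are alive and have never been frozen. The barrier therefore holds during selection, and the current reporter will serve.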